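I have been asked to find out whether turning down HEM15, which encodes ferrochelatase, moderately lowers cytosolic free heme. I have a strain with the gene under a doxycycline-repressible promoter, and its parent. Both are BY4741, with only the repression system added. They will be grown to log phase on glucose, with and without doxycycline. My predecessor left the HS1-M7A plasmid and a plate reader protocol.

My first question is whether the sensor will have room to fall. M7A runs into trouble in yeast with functional Hap1, such as W303 or a HAP1-repaired S288C. Those cells keep free heme so low that it is usually almost empty before treatment, and HS1 becomes the better prospect.

My strains are BY4741, and nothing done to them touched HAP1. They still carry the transposon-disrupted allele, so the usual baseline applies. I expect M7A to be roughly a quarter to a little over half full, which suits a moderate decrease. HS1 would be nearly saturated and could hide it. I will use the plasmid I was left.

For each strain, I will get R_empty from heme-depleted cells and R_full from permeabilized, hemin-saturated cells. With R as eGFP/mKATE2, occupancy is (R − R_empty)/(R_full − R_empty). Then I will compare replicate cultures with and without doxycycline, using the parent to reveal any effect of the drug itself. I will report occupancy, since a concentration would require assumptions about affinity and heme oxidation state.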